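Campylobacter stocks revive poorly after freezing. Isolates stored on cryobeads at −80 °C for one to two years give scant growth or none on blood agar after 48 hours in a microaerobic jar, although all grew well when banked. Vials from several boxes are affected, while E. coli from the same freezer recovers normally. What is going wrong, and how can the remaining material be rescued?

Most likely the stocks have lost viability, leaving a few injured survivors. Campylobacter tolerates storage and repeated warming far worse than E. coli, especially on drained beads. A leaking jar or old, dry plates could also explain it, so first grow a fresh isolate or new reference culture in your system. If that struggles, replace the seal, sachets and plates. If it thrives, suspect the stocks, and better recovery from unopened vials would implicate handling.

To rescue them, practise on a replaceable isolate:

- Keep vials on dry ice, and transfer two or three beads into 5 ml of warm Brucella or Bolton broth with 5% lysed horse blood. Omit antibiotics, which inhibit injured cells.
- Roll another bead over fresh, moist blood agar.
- Incubate both microaerobically at 37 °C, with caps loose. Subculture the broth at 48 and 96 hours, and keep plates for five to seven days.
- If nothing grows, add broth to the vial and culture its entire contents, reserving a bead for DNA, since dead cells can often still be typed by PCR.

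Confirm the identity of whatever grows and rebank promptly, using a dense suspension of 24 to 48 hour growth in broth with 15 to 20% glycerol. Make separate working and master vials, and keep the masters at the back of the freezer.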